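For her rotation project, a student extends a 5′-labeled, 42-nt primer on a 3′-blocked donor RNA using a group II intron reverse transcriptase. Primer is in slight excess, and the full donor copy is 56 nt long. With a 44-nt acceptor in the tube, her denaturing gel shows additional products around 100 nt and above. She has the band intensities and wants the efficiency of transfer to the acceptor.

**1. What could be running near 100 nt?**

A donor copy extended across the acceptor fits. So does one extended from inside a second donor, which the enzyme can enter internally or terminally despite the block. Free primer starting at the donor's end would give about 98 nt. Only the first contains acceptor.

**2. How should she obtain the efficiency?**

She should measure each longer region's intensity, I, then excise and sequence it using acceptor-independent amplification. Out of all reads in a region, c is the share starting with a properly primed, full donor copy, and a is the share with that copy continuing into acceptor. The percentage is 100 × Σ(I × a) / [U + Σ(I × c)], where U is the 56-nt signal, including short non-templated extensions.

**3. How wrong could counting every longer product be?**

If all had completed the donor but only half contained acceptor, she would double the true value. No typical error is established, and reads can be biased, so she should check her inferred donor-derived signal for rough agreement with a no-acceptor lane.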